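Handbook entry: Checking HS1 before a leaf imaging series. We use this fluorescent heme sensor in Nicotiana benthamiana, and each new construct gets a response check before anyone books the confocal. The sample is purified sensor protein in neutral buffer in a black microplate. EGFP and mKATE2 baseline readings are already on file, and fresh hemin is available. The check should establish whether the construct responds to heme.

Intact leaf discs may ignore surfactant-free hemin, probably through poor uptake. There, 5-aminolevulinic acid raises labile heme and gabaculine lowers it in cytosol, plastids and mitochondria, though barely in nuclei. Labs differ, so check this when you reach leaves. Purified protein has no uptake barrier, so use hemin.

1. Titrate hemin into the wells, since it reaches the sensor directly.
2. Include matched vehicle wells and blanks to account for solvent and background.
3. Divide EGFP by mKATE2. Expect a decline, because bound heme quenches EGFP.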